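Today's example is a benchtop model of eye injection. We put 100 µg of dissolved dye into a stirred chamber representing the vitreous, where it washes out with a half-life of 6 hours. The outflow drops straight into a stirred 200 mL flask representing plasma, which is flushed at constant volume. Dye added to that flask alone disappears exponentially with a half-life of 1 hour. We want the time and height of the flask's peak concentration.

In a living eye, we would hesitate to equate departure from the vitreous with arrival in blood. Drug can spend hours in an intermediate stage, making the plasma peak later and lower. Evidence for that varies among drugs and labs, so in an animal you would check with both early and late blood samples.

But look at our plumbing. The outflow drops straight into the flask, leaving the dye nowhere to wait. The ordinary direct model is the right one.

First, convert the half-lives to rate constants by dividing them into ln 2. The chamber has k1 = 0.116 per hour, and the flask has k = 0.693 per hour.

Second, write the balances. With A as the amount in the chamber and C as the amount in the flask, dA/dt = −k1·A and dC/dt = k1·A − k·C. Start A at the dose D, 100 µg, and C at zero. The flask empties as a single exponential, so it needs no peripheral compartment.

Third, solve and divide by the flask volume V:

Concentration = (D/V)·[k1/(k − k1)]·[exp(−k1·t) − exp(−k·t)].

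Fourth, locate the maximum, which falls at ln(k/k1)/(k − k1), or about 3.1 hours. Substituting that time gives roughly 0.058 µg/mL. Afterward, the curve approaches a 6-hour half-life, because the slower chamber controls the supply.

Finally, run the apparatus and sample the flask at 0.5, 1, 2, 3, 4, 6, 12, 24 and 36 hours. Lay your readings over the prediction and inspect the rise, peak and tail. If they disagree, check the pump rates, the stirring and your dye standards.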